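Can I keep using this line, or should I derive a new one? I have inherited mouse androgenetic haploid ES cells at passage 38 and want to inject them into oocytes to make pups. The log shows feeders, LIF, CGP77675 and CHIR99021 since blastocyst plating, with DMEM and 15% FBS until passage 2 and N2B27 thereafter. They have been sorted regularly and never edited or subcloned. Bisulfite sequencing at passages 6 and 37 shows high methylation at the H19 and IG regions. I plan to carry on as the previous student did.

Carry on with the line you have. Older cultures become a problem when they have spent their passages in conditions that wear away paternal imprints. That happens with the MEK inhibitor in ordinary 2i. It also happens gradually with your inhibitor pair, called a2i, if the cells are left in serum medium. Such lines can look good early and later yield few pups.

Your log shows that serum ended at passage 2, so that prolonged exposure never occurred. The recent sequencing also measures the two relevant regions directly, and you can take it at face value. Passage 38 is no reason in itself to start again.

Keep the same medium and feeders, sort for haploid cells, and inject as planned. Deliver by caesarean section so that you see any growth-retarded pups. If you later edit the cells or expand single cells, test both regions in each clone, since even good lines are mixtures. Experience with this medium covers only a few lines to about passage 60, so repeat the assay as yours gets older.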